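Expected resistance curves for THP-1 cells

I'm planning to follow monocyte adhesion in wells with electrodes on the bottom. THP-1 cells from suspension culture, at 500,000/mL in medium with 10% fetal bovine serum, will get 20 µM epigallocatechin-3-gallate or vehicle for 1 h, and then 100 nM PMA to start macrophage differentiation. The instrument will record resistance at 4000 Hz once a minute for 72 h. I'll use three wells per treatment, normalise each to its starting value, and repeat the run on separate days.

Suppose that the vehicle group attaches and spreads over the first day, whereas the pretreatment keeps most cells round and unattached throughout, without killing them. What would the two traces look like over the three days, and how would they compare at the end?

The obvious expectation is a rising vehicle trace and a nearly flat pretreated one. At 4000 Hz, current mostly passes under and between cells, so resistance increases as they attach and cover the electrode. Both traces start at 1, and the vehicle trace should climb over the first day, then level off or drift as the cells change shape.

What could undo this is that unattached THP-1 cells still sink onto the electrodes, so they might raise resistance too. However, a round cell resting on the surface has a tiny contact area and leaves a wide path for current. It takes the broad, narrow gap beneath a spread cell to obstruct that path much. Settling should add only a small offset, and early temperature shifts will affect both groups alike.

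The obvious expectation therefore holds. Pretreated wells should stay near 1, perhaps rising slightly from the few cells that attach, and at 72 h the vehicle wells should have clearly higher normalised resistance.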